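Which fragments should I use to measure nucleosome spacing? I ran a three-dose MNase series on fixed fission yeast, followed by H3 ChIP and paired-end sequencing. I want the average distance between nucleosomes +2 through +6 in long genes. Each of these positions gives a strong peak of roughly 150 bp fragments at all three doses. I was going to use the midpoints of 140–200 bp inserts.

A hasty switch to shorter inserts would blur your spacing estimate with off-center breakdown products. Fragments under 140 bp matter when fragile particles, typically at promoters, are cut internally even by the lightest digest and leave a false trough in nucleosome-sized profiles. Your positions yield strong, full-length peaks at every dose, so they are not being lost that way.

Go ahead with the 140–200 bp midpoints. Align genes on their +1 nucleosome, locate peaks +2 through +6, and regress position on nucleosome number separately for each dose. The slope is your repeat length.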